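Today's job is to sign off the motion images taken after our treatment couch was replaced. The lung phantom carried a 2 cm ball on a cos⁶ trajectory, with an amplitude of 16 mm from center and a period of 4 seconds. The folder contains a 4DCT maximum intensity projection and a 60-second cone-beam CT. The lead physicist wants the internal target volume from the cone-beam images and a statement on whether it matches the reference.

First I need to know whether these images can show the whole path. With a scan of about 6 seconds, a ball this size that dwells at exhale would leave only about 1.2 times its static volume to contour once the amplitude reached 15 mm. That happens because briefly visited positions are seen from too few angles.

This acquisition lasted 60 seconds, however. It covers fifteen breaths, so the inhale positions were sampled from directions spread around the rotation. I can use the ordinary procedure.

For a geometric check, the ball occupies πd³/6 = 4.2 cc with d = 2 cm. Motion adds πd²A/2, or about 10 cc with A = 1.6 cm, so both contours should come out near 14 cc.

I will apply a −600 HU threshold to each dataset, trim artifacts under one fixed lung window, and match the images on the phantom's stationary body. If the volumes agree to around 1 cc and the outlines overlap well, I will report the cone-beam volume as measured and sign off.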